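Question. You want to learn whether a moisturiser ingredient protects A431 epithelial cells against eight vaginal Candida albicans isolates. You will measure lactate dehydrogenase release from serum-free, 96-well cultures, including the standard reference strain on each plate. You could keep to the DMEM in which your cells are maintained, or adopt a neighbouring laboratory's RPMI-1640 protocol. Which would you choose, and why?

Model answer. Either choice imposes a single environment on strains whose needs may differ. Performance then reflects how well that environment fits each one, and a capable candidate can look feeble. Seed treatments for the shrub Cordia boissieri show how much the setting can decide: gibberellin alone wins in dishes but fails in watered soil, possibly because it washes away.

In this assay the environment governs the growth of hyphae, on which damage depends. Which medium permits that has to be known from experience. Serum-free DMEM leaves most vaginal isolates as yeasts or short germ tubes, although the reference still injures cells. With little damage to prevent, a useful ingredient could appear to protect only against the reference.

Choose RPMI-1640, without serum or phenol red, for both the medium change and the yeast suspension. Add 500 yeasts to 50,000 epithelial cells and incubate for 24 hours. Expect isolates to cause roughly 10–30% of the reference's damage, and confirm that each reproducibly exceeds uninfected background before testing the ingredient against it.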